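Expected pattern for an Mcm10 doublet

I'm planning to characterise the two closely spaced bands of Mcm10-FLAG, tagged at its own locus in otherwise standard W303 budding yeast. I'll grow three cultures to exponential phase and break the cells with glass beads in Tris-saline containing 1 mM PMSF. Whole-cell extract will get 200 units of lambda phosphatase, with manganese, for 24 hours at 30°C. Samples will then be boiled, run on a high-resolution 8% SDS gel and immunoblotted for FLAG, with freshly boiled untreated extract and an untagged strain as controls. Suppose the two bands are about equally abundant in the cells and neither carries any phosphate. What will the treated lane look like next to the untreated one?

With no phosphate on either band, the phosphatase has nothing to remove, so the question is whether Mcm10 survives the incubation. Glass beads rupture vacuoles, and standard W303 has its full set of vacuolar proteases. PMSF inhibits serine proteases but decays within hours or less in water, and it leaves proteinase A and metalloproteases untouched.

Proteolysis would only need a half-life of several hours to remove most of your signal over 24 hours at 30°C. Mcm10 has long, flexible regions, and one cut near the tag can erase its FLAG signal, so that much loss is likely. Your freshly boiled control skips the incubation, making degradation look like an effect of phosphatase. If the upper band went first, it could mimic dephosphorylation.

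I would expect two roughly equal bands in the untreated lane and a much fainter or absent doublet in the treated lane, possibly with smaller fragments. Which band goes first is not predictable. Instead, treat for about 30 minutes with a broad EDTA-free protease inhibitor cocktail including pepstatin, ideally using immunoprecipitated Mcm10 or a pep4Δ prb1Δ strain. Incubate no-enzyme and enzyme-plus-phosphatase-inhibitor controls alongside. An unphosphorylated doublet should then persist in all three lanes.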